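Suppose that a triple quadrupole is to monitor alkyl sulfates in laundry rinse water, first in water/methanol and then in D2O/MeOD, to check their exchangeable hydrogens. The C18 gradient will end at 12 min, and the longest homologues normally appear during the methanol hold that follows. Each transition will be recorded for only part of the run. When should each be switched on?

A scheduled transition records nothing outside its window, so the window must cover elution in the solvent actually used. On Kinetex C18 EVO with formic acid, long-tailed anionic surfactants from the methanol hold can emerge up to about 10 min earlier in D2O/MeOD, sharpened, near the gradient's end. Copied windows can therefore miss them entirely. Other columns may differ, so first run dodecylbenzenesulfonate unscheduled in both eluents. If it advances, try opening every late transition at 12 − 2 = 10 min and closing it after its usual time, then adjust to your standard.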